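A hasty reader of STED super-resolution images takes a near-zero correlation to mean that two proteins are distributed independently. Yet a scarce protein, incompletely labelled and yielding few photons, appears as scattered specks. This noise probably weakens the correlation even where the proteins lie together.

In visual search, a large benefit from learning where distractors appear is easily taken for superior learning. However, people who are more distractible have more to suppress, and score higher partly for that reason. Each measure responds to a background trait as well as to its intended subject.

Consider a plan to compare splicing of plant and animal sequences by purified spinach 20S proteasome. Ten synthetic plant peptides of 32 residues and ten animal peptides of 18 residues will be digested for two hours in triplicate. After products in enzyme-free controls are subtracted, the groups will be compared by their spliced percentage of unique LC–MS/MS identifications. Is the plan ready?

A background trait, size, changes along with the category under test. Any influence it has on the measure will appear as a group difference, however many replicates are run. Length thus stands where abundance and distractibility stood, although the mechanisms are unrelated.

Its direction has to be learned from digests. With constitutive proteasome, longer substrates tend to give lower spliced shares despite offering more pairings. About half the products bearing an original end are spliced, but only around 13% of internal ones, probably because easily released end fragments feed splicing. If spinach enzyme behaves similarly, the animal sequences will look falsely favoured.

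Revise the plan by extending the animal peptides to 32 residues and analysing terminal and internal products separately. Keep a few short versions as a check: they should show a larger terminal proportion but similar shares within each class. Control subtraction also misses synthesis impurities that mimic splicing after cleavage. Examine each undigested stock for faulty precursors, exclude products sharing their junctions, and reproduce key findings with independently synthesized peptides.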